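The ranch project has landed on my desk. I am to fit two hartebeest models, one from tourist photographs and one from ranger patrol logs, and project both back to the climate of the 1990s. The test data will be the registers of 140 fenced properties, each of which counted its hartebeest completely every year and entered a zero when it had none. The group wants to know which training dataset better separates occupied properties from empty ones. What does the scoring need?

A hasty result would overstate both models if I chose their thresholds to suit the registers and then scored them on those same registers. The thresholds have to come from the modern data.

Is there anything awkward about the test sites themselves? With fossils there would be. A species missing from a handful of bones may still have lived nearby, so people drop species-poor sites in the hope of cleaner absences. In hartebeest hindcasts scored against Holocene African faunas, that lowers specificity, the true skill statistic (TSS) and AUC, which is why fossil scores should be shown unfiltered and at successive richness cutoffs.

But my zeros come from complete counts inside fences. A zero means that there were no hartebeest on that property in that year. No assemblage stands between the animals and the record, and the number of other species has no bearing on whether I believe it. Ordinary presence and absence scoring is right, and it goes like this.

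First, I fit both models with the same algorithm and predictors, so that only the training data differ.

Second, I give each the threshold that maximises sensitivity plus specificity on modern data.

Third, I project to the 1990s and pair each property's prediction with its occupancy over the same period.

Fourth, I calculate sensitivity as the share of occupied properties predicted suitable, and specificity as the share of empty ones predicted unsuitable. TSS is their sum minus one. Precision is the share of predicted-suitable properties that were occupied, and AUC comes from the continuous suitability values.

Fifth, I put the two sets of scores side by side.

I will score all 140 properties once and recommend the training dataset that discriminates better on TSS and AUC.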